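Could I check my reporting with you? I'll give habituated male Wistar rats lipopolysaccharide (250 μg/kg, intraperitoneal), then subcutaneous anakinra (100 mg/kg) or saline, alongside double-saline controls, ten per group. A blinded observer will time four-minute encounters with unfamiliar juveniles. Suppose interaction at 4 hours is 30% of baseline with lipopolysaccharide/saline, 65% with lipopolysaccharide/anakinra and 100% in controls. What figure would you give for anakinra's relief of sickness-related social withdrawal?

From the rat's perspective, the injections bring a few minutes of handling stress, shared by all groups and long past by testing. Over the next hour or two, lipopolysaccharide induces IL-1 and other cytokines, and the animal becomes lethargic and uninterested in company. At four hours it is still sick, so the encounter samples the intended state. Anakinra is cleared fairly quickly, but a subcutaneous dose this large should sustain substantial receptor blockade over that interval.

The main alternative is that anakinra changes sociability independently of sickness, since there is no anakinra-only group. To explain the result, it would have to add about 35% of baseline interaction by itself. That is implausible for an antagonist with no agonist or stimulant activity, given that a healthy, habituated rat has little IL-1 signalling to block. Sedation concealing a larger benefit is similarly unlikely. Suppression of activity by lipopolysaccharide is part of the sickness being measured, although the test does not separate social motivation from general lethargy.

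Repeated encounters could also reduce interest, but unfamiliar juveniles limit this, and controls remaining at 100% show no appreciable drift.

The figure to report is about 50% relief of lipopolysaccharide-induced social withdrawal at four hours. Lipopolysaccharide produces a 70-point deficit and anakinra restores 35 points, giving (65 − 30)/(100 − 30) = 0.50. This should be presented with the three group means and a confidence interval, as a partial reversal at this dose and time.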